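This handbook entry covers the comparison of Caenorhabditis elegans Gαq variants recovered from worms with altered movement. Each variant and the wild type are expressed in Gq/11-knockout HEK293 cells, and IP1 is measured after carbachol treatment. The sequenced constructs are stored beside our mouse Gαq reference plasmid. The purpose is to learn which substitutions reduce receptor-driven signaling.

1. **Add RIC-8A and M3 together from the start.** Worm Gαq can be undetectable under conditions adequate for mouse Gαq, making every variant look dead. Either supplement alone may leave it silent, so sequential troubleshooting can miss the solution.
2. **Transfect 2.8 million cells per 10 cm dish.** Use 24 µg polyethylenimine with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector.
3. **Check wild type first with both, one or neither supplement.** The pair supports C. elegans Gαq, but the need for each is unconfirmed for this species, and outside results are mixed. Include the mouse reference to verify the assay, and matching Gαq-free mixes to reveal background.
4. **Assay after 48 hours.** Incubate 50,000 cells per well in LiCl buffer at 37 °C for 40 minutes with a carbachol series reaching 100 µM. Subtract unstimulated IP1 to isolate the response.
5. **Compare variants once wild type responds dose-dependently above background in three independent transfections.** Inspect expression and localization of silent variants, since absent protein also gives no signal.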